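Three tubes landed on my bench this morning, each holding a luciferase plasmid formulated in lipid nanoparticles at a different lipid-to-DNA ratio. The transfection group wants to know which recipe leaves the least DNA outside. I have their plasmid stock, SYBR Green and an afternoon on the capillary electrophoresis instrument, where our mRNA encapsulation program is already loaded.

I should coat the capillary with a dynamic neutral coating to suppress electroosmotic flow, then run at −10 kV with 0.6 psi forward pressure. Free plasmid should then arrive well before the particles. The loaded program's normal polarity separates free mRNA, but would bury plasmid under the stained particles, making even a poor recipe look fully encapsulated. Since support for these settings is narrow, I'll verify the early peak by spiking. For each tube, I'll divide that peak's concentration in intact sample by its concentration after propanol disruption, using matrix-matched standards and correcting for dilution.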